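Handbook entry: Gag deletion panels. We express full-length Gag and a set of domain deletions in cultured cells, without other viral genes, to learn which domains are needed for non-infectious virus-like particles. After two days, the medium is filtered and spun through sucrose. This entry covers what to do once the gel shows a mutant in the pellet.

1. Record the band as "pelletable Gag". Mutants that build no recognizable particles can give even Coomassie-visible bands, probably from shed membrane.
2. Fix producer cells at harvest for thin-section electron microscopy, even when release looks normal, because gels cannot show shape.
3. Compare with full-length Gag and empty vector to distinguish true shells, roughly 100 nm across, from background.
4. Image the pellet if shells are missing, since sections can overlook rare particles.
5. Call a domain dispensable only after seeing spherical buds and free particles. Dense membrane patches alone suggest defective assembly.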